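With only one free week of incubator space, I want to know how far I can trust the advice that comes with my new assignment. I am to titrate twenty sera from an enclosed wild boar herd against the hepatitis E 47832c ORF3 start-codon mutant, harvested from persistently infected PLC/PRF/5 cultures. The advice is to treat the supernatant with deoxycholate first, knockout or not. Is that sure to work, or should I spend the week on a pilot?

It works for this mutant, this producer line and this kind of serum, so I do not need a pilot. The virus comes out of PLC/PRF/5 cells quasi-enveloped, persistent cultures included, and strong sera show no clear neutralization against it. Deoxycholate dissolves the covering while leaving the capsids infectious. After that, strong sera neutralize at around a thousandfold dilution or more. What I cannot claim is that the concentration, timing and filtration are optimal, since they are simply workable starting conditions.

My order of work will be as follows.

First, I clear the supernatant at 3,220 × g for 7 minutes and hold back an untreated portion, which gives me material for a mock-treated comparison should I need to troubleshoot.

Second comes the step that decides the outcome. For every 4.5 mL of supernatant, I add 0.5 mL of 10% (w/v) sodium deoxycholate in water, making 1%, and leave it at 37°C for 2 hours. Skipping this because ORF3 is missing would make animals with good neutralizing antibodies look as though they had none.

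Third, I load a 50,000 molecular weight cutoff polyethersulfone ultrafilter, spin at 3,320 × g for 10 minutes, and recover the retained virus.

Fourth, I measure its infectious titer and set the dose from that. Genome counts would mislead me, because the knockout reaches nearly wild-type RNA levels in these cells while being less infectious per copy.

Fifth, I mix that dose with fourfold serum dilutions and carry on with our normal infection and staining. I expect plenty of foci with the negative control serum and a clear reduction with the positive one.

I will prepare and titrate the stripped stock ahead of my slot, then use the slot for all twenty sera.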